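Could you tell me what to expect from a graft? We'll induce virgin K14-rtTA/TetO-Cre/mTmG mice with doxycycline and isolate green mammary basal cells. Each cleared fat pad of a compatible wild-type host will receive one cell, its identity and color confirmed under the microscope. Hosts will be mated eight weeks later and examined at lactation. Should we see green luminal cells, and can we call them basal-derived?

Reading a permanent mark long after induction does raise the question of whether the switch stayed off. Small remnants of activity can have large effects, as when a peptide mutated to prevent binding still blocks the protein it is tethered to, probably through sheer proximity. With your driver, probable leak during pregnancy can turn luminal cells green without doxycycline and mimic basal ancestry.

That error requires luminal cells of some other origin that carry Cre and an unrecombined reporter. You have none. The host lacks the transgenes, and the graft starts from one basal cell that is already green.

Many single cells won't take, but expect successful outgrowths to be green in both layers. Go ahead, and score their luminal cells as basal-derived after transplantation.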